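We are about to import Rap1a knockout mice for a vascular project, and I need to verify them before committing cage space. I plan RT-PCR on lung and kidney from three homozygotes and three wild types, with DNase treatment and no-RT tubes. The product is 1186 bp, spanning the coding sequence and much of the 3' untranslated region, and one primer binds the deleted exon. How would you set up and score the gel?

Cut every product with NlaIV before scoring it, because your true knockouts will give a band too. Mice have two transcribed Rap1a retrocopies, formed when spliced mRNA was inserted back into the genome as DNA. Both keep your primer sites, and neither DNase nor a no-RT tube excludes their RNA.

Load digested and undigested product side by side for each organ. NlaIV splits the parental amplicon into 213 and 973 bp pieces and leaves the two copies together at full length. Add a digest of pure parental product, such as one amplified from a verified cDNA clone, to show that cutting went to completion. Base your call on the pieces, since parent-copy heteroduplexes can remain uncut.

If you change primers, first search mouse assemblies with the spliced mRNA for intronless matches, and map their differences again.

Should a homozygote show parental pieces, look for contamination, a genotyping error or incomplete deletion. If the wild types show them and the homozygotes show only uncut product, commit the cage space.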